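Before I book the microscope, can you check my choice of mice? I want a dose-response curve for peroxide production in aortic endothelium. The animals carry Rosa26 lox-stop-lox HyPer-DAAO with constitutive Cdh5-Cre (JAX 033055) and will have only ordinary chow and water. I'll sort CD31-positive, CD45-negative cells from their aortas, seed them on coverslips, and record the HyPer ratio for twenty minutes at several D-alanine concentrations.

Those mice suit the job. Their transgene is also expressed in lumbar dorsal root and nodose neurons, which warrants a Tie2-Cre repeat whenever sensory nerves could shape the outcome. You will be activating it in sorted endothelial cells from undosed donors, so neurons cannot contribute.

Record a baseline, subtract background from both excitation channels, and plot the change in ratio against D-alanine concentration. Include an L-alanine control and hold pH steady, since HyPer is pH-sensitive. Book the session and treat the curve as endothelial.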